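Seeing bacteria burst after lysozyme treatment, a hasty reader concludes that their walls are fully digested. Poorly accessible fragments probably survive, tethering unwanted proteins that then swamp a purified envelope complex. The remedy is to expose the wall with detergent before digesting it.

An antibiotic can likewise seem useless against bacteria inside tubing implanted under a mouse's skin. Tissue plugs the tube, probably excluding a drug that can work when the tubing is split. In each case, treating a specimen doesn't ensure that every part gets treated.

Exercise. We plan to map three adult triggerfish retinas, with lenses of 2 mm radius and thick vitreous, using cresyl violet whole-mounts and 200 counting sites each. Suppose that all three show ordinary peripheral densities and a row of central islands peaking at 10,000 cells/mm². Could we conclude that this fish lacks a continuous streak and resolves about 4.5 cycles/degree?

Solution. The count depends on dye passing through a covering, and coverings of uneven thickness make the best-shielded regions respond least. Cresyl violet is our lysozyme or antibiotic, leftover vitreous is the plug, and unstained neurons are the untouched target. Density would err downwards. Agreement among three retinas offers little comfort, since all could retain gel in the same place.

In these fish, that place tends to be the central meridian, where ganglion cells are densest. Weak staining there can probably break a streak into islands and lower its peak two- to threefold while sparing the periphery. Acuity scales with the square root of density, so it might really be 6 to 8 cycles/degree.

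Treat the islands as a suspected artefact. Inspect the gaps for well-stained, widely spaced cells. If they are faint instead, clear the vitreous thoroughly from fresh retinas without scraping the cell layer, and confirm even staining before reporting either topography or acuity.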